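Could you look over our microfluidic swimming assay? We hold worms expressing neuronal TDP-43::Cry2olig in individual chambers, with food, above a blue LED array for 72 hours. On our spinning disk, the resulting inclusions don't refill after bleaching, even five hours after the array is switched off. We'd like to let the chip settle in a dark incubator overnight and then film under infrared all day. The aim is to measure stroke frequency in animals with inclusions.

Drop the overnight rest, and program the array to switch off just before filming. Inclusions like yours can show no bleach recovery at six hours and still dissolve at about twelve. By morning you may be filming animals with mostly nuclear TDP-43. A short bleach movie cannot reveal such slow loss.

For now, finish within six hours and image siblings during filming. Before attempting longer sessions, calibrate the chip.

1. Image at 0, 1, 6, 12, 16 and 24 dark hours, including Cry2olig-only animals. Use a different chip each time, since blue excitation can restart clustering.
2. Average the inclusion counts per 20 micrometers of neurite in illuminated worms (N) and age-matched unlit worms (D).
3. Film only while R(t) = [N(t) − D(t)] / [N(0) − D(0)] stays close to one. Where it falls, check for nuclear signal in intact cells.

Twelve hours is approximate and labs report differing outcomes, so trust your own curve. Compare swimming with unlit siblings and illuminated Cry2olig-only animals, because movement can suffer without induced TDP-43 inclusions.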